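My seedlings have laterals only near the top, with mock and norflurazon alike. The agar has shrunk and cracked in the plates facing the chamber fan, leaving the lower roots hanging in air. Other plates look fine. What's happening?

The fan is drying out those plates. As the agar shrinks, the lower roots lose contact with it and stop producing laterals, leaving branches only on the older part that grew while the surface was moist. With mock and norflurazon affected alike and the other plates fine, there is no reason to blame the compound.

Move the plates out of the direct draught, or put a baffle between them and the fan without blocking the vents or shading them. Pour the next batch thicker, about 50 ml per 120 mm square plate with 1% agar, and dry them in the hood only until surface water disappears. Store spare plates bagged in the cold so they do not start out partly dehydrated.

Seal all the way around with two layers of micropore tape. If that is not enough, stand the racks in a clear, loosely covered box, checking that it does not warm up. Parafilm holds water better, but restricts gas exchange and can alter root growth, so keep it as a fallback and use the same seal throughout. Mix treatments across rack positions and rotate them every day or two.

To check the fix before committing seedlings, weigh a few sealed, unsown plates and leave them in the old and new positions for two or three days. Weight loss in the new position should be about the same as where your good plates stood. A blank plate at the exposed end of each rack also makes a handy windbreak.

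Exclude the cracked or visibly shrunken plates entirely, whatever their treatment, because water loss also concentrates the salts and norflurazon. Rewetting will not make those roots comparable again. You can still score the intact plates, provided both treatments have enough replicates from similar positions.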